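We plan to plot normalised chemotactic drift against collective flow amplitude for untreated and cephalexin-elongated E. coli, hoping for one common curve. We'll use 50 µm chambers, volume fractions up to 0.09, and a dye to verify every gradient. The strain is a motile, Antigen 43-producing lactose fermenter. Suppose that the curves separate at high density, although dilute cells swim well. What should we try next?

A distorted gradient would be most people's first guess, but your dye would reveal that.

Collapsing two curves assumes that the treatment acts through just one route. If it opens another that depends on neighbours meeting, the curves can part as crowding rises, and scaling to a sparse sample won't reunite them.

The extra route here could be adhesion. Cephalexin elongation can substantially boost Antigen 43 autoaggregation in cells that swim well individually. The cause is unexplained and the bias on your axes uncertain, but you could mistake it for a new effect of length on sensing.

So before refitting anything, compare clumping in both cultures at 0.09 over your longest run. If it traces to Antigen 43, redo both lengths in the deletion strain Δflu. Make sure that, untreated, it matches the parent's flows and chemotaxis, and that, elongated, it swims normally and stays dispersed. On the limited evidence available, its long cells should then show weaker collective motion at equal volume fraction.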